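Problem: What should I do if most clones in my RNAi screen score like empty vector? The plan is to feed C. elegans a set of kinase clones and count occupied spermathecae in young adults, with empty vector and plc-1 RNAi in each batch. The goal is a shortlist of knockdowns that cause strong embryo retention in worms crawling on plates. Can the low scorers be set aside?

Yes, provided the controls work. A normal count becomes a problem when it is used to argue that a gene has no role in contraction. For example, gpb-2 knockdown scores normally in freely moving animals but fails around half its transits when they are held still and filmed. Excluding a gene from contraction therefore calls for movies.

Your shortlist concerns strong retention during life on the plate, which is exactly what the count measures. A clone that trapped embryos only under immobilization would not qualify, so filming the low scorers would not change your selection.

Check: Empty vector should give about 20% occupancy and plc-1 RNAi about 100%. If either is far off, look at worm age, RNAi induction and scoring, and repeat the batch. With good controls, a long run of negatives is no sign of a faulty screen.

Action: Record the low scorers as "no strong retention in crawling worms" and set them aside. Recount the high scorers on fresh plates, and shortlist those that repeat.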